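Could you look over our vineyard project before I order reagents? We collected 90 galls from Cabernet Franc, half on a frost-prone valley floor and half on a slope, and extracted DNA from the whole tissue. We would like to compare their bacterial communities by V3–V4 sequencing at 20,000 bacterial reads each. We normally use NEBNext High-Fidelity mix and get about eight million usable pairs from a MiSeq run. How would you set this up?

Your most important decision is the reverse primer order. Ordinary V3–V4 primers would spend around four-fifths of your reads or more on chloroplast. A single mismatch at the primer's 3′ tip can bring that close to zero without blockers, provided the mismatch survives the PCR.

First, align your primers to the vine's chloroplast and mitochondrial small-subunit genes. Choose a final reverse-primer base that bacteria share and chloroplast does not. Mitochondria will keep amplifying unless they also mismatch.

Second, buy the primer with one phosphorothioate bond linking its last two bases. Your mix proofreads, and such enzymes should be expected to remove a bare mismatch and resume copying chloroplast. Non-proofreading Taq also avoids this. Experience differs between labs, including one unexplained exception with your mix in galls, but I would still protect the primer and test it.

Third, search a reference database, tolerating no mismatch in the final five positions. If you need Cyanobacteria, or full coverage of Chloroflexi, Planctomycetes or Synergistetes, use a different strategy.

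Fourth, amplify in one PCR with adapter-bearing primers. For NEBNext, begin with 30 cycles of 98°C for 30 seconds, 58°C for 30 seconds and 65°C for one minute. Purify the product from a gel.

Fifth, sequence a few valley and slope extracts with both the usual and redesigned primers. Separate bacterial, chloroplast and mitochondrial counts, verifying the organelles against host sequences. Should chloroplast survive, revisit the terminal base, bond and enzyme.

Finally, size the pool by multiplying usable pairs by the lowest pilot bacterial fraction and dividing by target depth times a pooling margin. With suppression demonstrated, and only then, 30–90% bacteria is a reasonable though thinly supported expectation. The rest will be largely mitochondrial. Using 0.3 and a margin of 1.5 gives 8,000,000 × 0.3 / (20,000 × 1.5) = 80 galls. Fitting all 90 requires a fraction of about 0.34. Below that, book a second run or consider a mitochondrial blocker.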